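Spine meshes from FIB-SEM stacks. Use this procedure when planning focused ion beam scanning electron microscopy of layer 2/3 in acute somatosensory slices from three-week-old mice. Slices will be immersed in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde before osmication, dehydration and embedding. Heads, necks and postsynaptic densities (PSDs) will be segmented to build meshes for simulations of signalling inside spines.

Fine voxels capture the embedded tissue faithfully, including any effect of preparation. Expect these heads to be roughly 20% slimmer than their high-pressure frozen counterparts, with PSD lengths indistinguishable. Because laboratories disagree on the effect, verify it here before adopting a factor.

1. Simulate with the original meshes and with copies whose heads are enlarged 1.22-fold in length and diameter, or 1.81-fold in volume. A single run would hide any dependence on preparation. The volume figure assumes uniform head scaling and compounds errors in the linear figure.

2. Preserve PSD and neck dimensions in the copies. Resizing everything inflates PSDs, and no effect is established for necks.

3. Stop and publish raw values if the conclusions agree, since calibration is then unnecessary.

4. Otherwise, dissect tissue from several animals in medium confirmed to be isotonic. Within minutes, fix one half chemically and high-pressure freeze the other for freeze-substitution. Pairing separates preparation from animal variation.

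5. Collect a few hundred head cross-sectional areas and PSD lengths from each half, using coded files to prevent bias.

6. Divide the frozen median by the fixed median for each animal, because overlapping distributions can conceal a shift. Retain raw values when ratios sit close to 1, continue when they depart consistently by more than their scatter, and add animals otherwise. This tests whether preparation matters without identifying the cause.

7. Choose the multiplier k on fixed head areas that gives the lowest χ² against frozen areas. Since area goes as length squared, apply √k to head length and diameter and (√k)³ to volume. Adjust PSDs separately, and only if their lengths differ.

8. Label neither mesh set as native. Which is nearer life, and whether rescaling improves simulations, remain open questions.

9. Present size-dependent conclusions both uncorrected and with your fitted factors. Where calibration is impossible, present them at head volumes of ×1 and ×1.81.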